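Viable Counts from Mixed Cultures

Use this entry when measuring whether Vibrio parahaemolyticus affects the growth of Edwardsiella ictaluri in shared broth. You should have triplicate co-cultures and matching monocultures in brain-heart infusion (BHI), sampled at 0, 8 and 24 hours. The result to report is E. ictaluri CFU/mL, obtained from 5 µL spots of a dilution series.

A countable colony arises when a cell multiplies at a distance from others. On standard BHI agar, E. ictaluri may grow only in crowded patches, probably because groups can detoxify peroxide that stops single cells.

1. **Include 100 U/mL bovine liver catalase in every counting plate.** This restores discrete colonies. Add it freshly dissolved and filter-sterilized at 45–50 °C, as hotter agar damages it.
2. Store plates cold and away from light to limit peroxide formation.
3. Try a pure culture on plain and supplemented plates, because the practice derives from just one strain. Patches followed by blank spots signal poor recovery.
4. Spot all conditions on one supplemented batch. On plain agar, Vibrio's own catalase could favour co-culture counts and mask inhibition.
5. Plate each species separately to confirm that yellowish colonies identify E. ictaluri. If you need selection, keep the catalase and check recovery against nonselective catalase agar, since two enzyme-free media can fail together.
6. Incubate at 30 °C and recheck at 48 hours to catch late colonies. Multiply the stable mean count per spot by the dilution factor and by 200 to obtain CFU/mL.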